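When does "no response" just mean "not pushed hard enough"? I've been reading about rat lymph vessels, whose contractions slow when fluid is driven through them. A modest pressure difference usually works on short segments but rarely on healthy long ones, probably because their greater resistance leaves too little drag on the wall.

Then there is touch testing with calibrated filaments. A rat that is busy eating often needs more force on its chin before flinching than the strongest filament in a paw set delivers. The mechanisms differ, but both times a stimulus adequate for one target misses another that is able to respond.

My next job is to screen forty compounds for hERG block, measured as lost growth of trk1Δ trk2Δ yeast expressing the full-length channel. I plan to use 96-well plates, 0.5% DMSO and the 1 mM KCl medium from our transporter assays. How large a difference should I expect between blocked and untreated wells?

That medium is my paw set, and hERG may be the chin. I could get no difference at all, with even untreated wells staying flat, and wrongly decide that the channel is dead in yeast. Unlike a filament, though, extra potassium eventually produces the response without any channel, so I have a ceiling too.

hERG can rescue at about 5–10 mM, though not at 1 mM. Other labs' experience is mixed, so before opening any compounds I'll grow washed hERG and empty-vector cells at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM, with DMSO present. I'll screen just below where empty vector takes off, at the largest reproducible gap in growth rate.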